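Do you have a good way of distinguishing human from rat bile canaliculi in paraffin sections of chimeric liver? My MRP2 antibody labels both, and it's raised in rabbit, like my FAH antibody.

I'd keep your MRP2 antibody and pair it with a mouse antibody that marks only human cells, then assign each canaliculus by the hepatocytes around it. Anti-human mitochondria clone 113-1 works well in paraffin. Human keratin 18, clone DC10, is a good alternative if you want clearer cell outlines. Avoid Hep Par 1, which also labels rat.

Start with 4 µm sections, 20 minutes of heat retrieval in pH 6 citrate and both primaries overnight at 4°C, titrating the human marker from about 1:200. Use an anti-mouse secondary adsorbed against rat IgG, and put MRP2 in far red, away from the worst liver autofluorescence. Include pure human and rat liver controls, and check that the human marker matches FAH on an adjacent section.

If you need FAH on the same section, use sequential tyramide staining. Develop MRP2 first, strip the antibodies with another heat retrieval, then stain for FAH. A control omitting the FAH primary will show whether stripping was complete. Serial sections are adequate for large colonies, but won't resolve individual canaliculi.

At colony edges, a human and a rat hepatocyte can share one canaliculus, so score those separately as hybrids.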